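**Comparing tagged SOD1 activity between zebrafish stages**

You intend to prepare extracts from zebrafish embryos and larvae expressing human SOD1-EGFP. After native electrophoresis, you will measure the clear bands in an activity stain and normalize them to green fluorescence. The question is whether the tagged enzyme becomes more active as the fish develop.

An activity stain reports host and tagged SOD1 alike, so overlapping host activity gets assigned to the fusion. This is established for SOD1-EGFP in mouse NSC-34 lysates on 7.5% Tris-glycine gels, though fish extracts may differ.

**Test:** Run equal loads of expressing and identically handled nonexpressing fish in adjacent lanes. Superimpose activity and fluorescence images, locating even faint fusion monomers.

**Action:** A missing host band calls for troubleshooting loading and staining. Retain EGFP when the control shows a host band but only background at every fusion position you will measure. Where they overlap, try tdTomato or different gel conditions and test again.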